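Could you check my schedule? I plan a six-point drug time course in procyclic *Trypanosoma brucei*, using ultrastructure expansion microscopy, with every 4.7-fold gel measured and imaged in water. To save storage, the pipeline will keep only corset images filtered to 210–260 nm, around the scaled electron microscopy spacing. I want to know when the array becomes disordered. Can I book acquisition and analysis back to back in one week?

People often worry about gels shrinking in mounting medium, but yours stay in water throughout. What concerns me is that you will discard data using a scale established on something other than your target. A borrowed scale predicts that the target behaves like the original, and conceals whatever doesn't. Microbiologists who judge soft agar by the cloudiness of broth can badly underestimate the bacteria in clear patches, possibly in part because the agar hides them.

Here the gel supplies the scale, and your filter sits below the corset's real period. Even untreated cells could look disordered, and without the raw images you would have to repeat the week.

Corset microtubules come out about 300 nm apart, typically 270–330, which is an apparent sixfold expansion. That holds even when cell length and round axonemes support the gel's 4.7, probably because structures of different composition swell differently.

Put a pilot day before the main booking. Take ten flat patches near the coverslip from both untreated and late treated cells, and search their Fourier transforms over 190–470 nm. The right band should rebuild the stripes, and removing it should largely erase them. Set the filter from those measurements, starting around 240–380 nm, and keep the raw stacks.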